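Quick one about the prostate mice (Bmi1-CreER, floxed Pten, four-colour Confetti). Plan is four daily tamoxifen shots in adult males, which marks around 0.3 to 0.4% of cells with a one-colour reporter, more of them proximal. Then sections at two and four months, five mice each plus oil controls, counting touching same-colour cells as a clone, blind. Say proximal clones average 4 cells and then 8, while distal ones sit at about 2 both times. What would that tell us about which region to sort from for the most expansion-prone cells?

Your count starts with a Bmi1-expressing cell acquiring a colour, so the first question is whether proximal neighbours could be labelled alike from the outset. At 0.4% labelling, with roughly six neighbours and four colours, the chance of a same-colour neighbour is about 0.6%. Even with tenfold proximal enrichment it is only around 6%, somewhat more with uneven colours, and Confetti usually labels less efficiently than a one-colour reporter. To start with clusters averaging four, matching neighbours would have to be the norm. Ready-made clusters also wouldn't explain a subsequent doubling, and mergers should remain uncommon at this density.

Next, the coloured cell may or may not have lost both Pten copies, since those loci recombine separately. Coloured cells that retain Pten will dilute the averages, while uncoloured mutant clones go uncounted. Deletion would have to be much poorer among labelled distal cells to create your contrast. With the same driver and dosing, and labelled cells already selected for Cre activity, that seems unlikely, and Pten or phospho-Akt staining on your sections can check it.

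Finally, descendants can die, be shed, drift apart or lie outside the section. You are therefore measuring net growth of surviving clones in one plane. Sectioning understates large clones, and although duct shape could bias a single regional comparison, it would hardly make one region double over time while the other stays flat.

I'd sort from the proximal region. Your result would indicate that its Bmi1-marked cells expand more after Pten deletion, roughly doubling their clone size in section between two and four months, while distal clones show little net growth. It wouldn't tell you whether that advantage belongs to the cells or their niche, so take labelled distal cells as the comparator when you test growth after sorting.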